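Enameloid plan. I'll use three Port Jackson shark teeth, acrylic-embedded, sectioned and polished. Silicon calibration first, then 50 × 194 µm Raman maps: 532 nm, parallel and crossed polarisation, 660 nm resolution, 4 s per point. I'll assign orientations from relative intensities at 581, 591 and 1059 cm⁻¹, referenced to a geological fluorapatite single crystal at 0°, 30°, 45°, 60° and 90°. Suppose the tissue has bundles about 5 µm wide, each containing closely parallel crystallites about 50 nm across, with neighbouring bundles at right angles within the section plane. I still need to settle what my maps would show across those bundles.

The maps should resolve the bundles as bands about 5 µm wide, each fairly uniform inside, with the assigned c-axis direction switching by about 90° between neighbours. Individual crystallites will not be visible.

Each bundle spans seven or eight resolution widths, so most points will sample one orientation, with mixed spectra in a strip roughly a micrometre wide at each boundary. About ten bundles would fit across the 50 µm dimension.

Is a geological single crystal a fair reference for such small crystallites? The spot covers many of them, and averaging would mislead me if they pointed in different directions. Here they are closely parallel, so their signals add with essentially the angular dependence of one crystal. Enameloid is also close to fluorapatite, and a 50 nm crystallite is many unit cells wide, so the same phosphate mode symmetries apply. Carbonate substitution and slight misalignment may broaden bands and soften the contrast, but will not erase a right-angle difference. The calibration is adequate for this purpose.

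The contrast will come from the parallel-polarised intensity ratios at 581, 591 and 1059 cm⁻¹, since crossed spectra repeat every 90° of in-plane rotation. I'll mount the section with one bundle set roughly along the laser polarisation, because sets at ±45° would look alike. Neighbouring bands should then alternate between matching my 0° and 90° reference spectra.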